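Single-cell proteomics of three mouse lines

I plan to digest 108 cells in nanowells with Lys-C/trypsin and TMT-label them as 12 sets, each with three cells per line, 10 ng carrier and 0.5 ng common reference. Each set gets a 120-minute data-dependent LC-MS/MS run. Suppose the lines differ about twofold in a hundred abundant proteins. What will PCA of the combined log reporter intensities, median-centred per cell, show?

I'll follow a protein from one cell to its entry in the matrix. Some is lost to surfaces or incomplete digestion and labelling. Those losses vary by cell, but median-centring removes the part shared by all proteins.

Its peptides are then pooled with eight other cells, the reference and the carrier. From here, all nine cells share one fate. In one run a peptide is fragmented at its elution apex, in another on its tail, and in a third it is never selected. The protein's reporter intensity therefore depends on which peptides were sampled, when, and with what co-isolated background. This gives each protein its own offset in each set, which subtracting one median per cell cannot remove. Imputing missing values can strengthen that pattern.

Is that enough to beat the biology? I have a hundred proteins differing by one log2 unit, giving a variance of about 0.22 each if one line differs from the other two, or roughly 22 in total. Set offsets of roughly 0.5 to 1 log2 unit across perhaps a thousand proteins contribute 250 to 1,000. Even spread over eleven between-set directions, that rivals or exceeds the line signal, which is itself split over two directions. Co-isolation will also compress my twofold differences. Balancing the lines prevents confounding, but leaves this variance in place.

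The reference experiences the same sampling as its set and could cancel much of the offset, but the stated analysis never uses it.

So I expect the leading components to group cells mainly by TMT set, with the three lines mixed within each group and line structure relegated to later components. I would take log ratios to each set's reference, keep proteins measured in most sets, and median-centre. Since the reference is itself noisy, I would also centre each protein within each set or apply ComBat, which the balanced design permits. The three lines should then separate.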